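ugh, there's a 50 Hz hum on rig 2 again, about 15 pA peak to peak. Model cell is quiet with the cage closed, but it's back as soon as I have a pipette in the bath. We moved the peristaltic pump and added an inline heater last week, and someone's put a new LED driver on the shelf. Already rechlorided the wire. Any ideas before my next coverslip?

My best bet is that the perfusion line is carrying hum into the bath from the new heater or the relocated pump. The model cell isn't connected to the fluid, so it would miss that. Use a dish of saline and a pipette, watch the trace with the cage closed, and change one thing at a time.

1. Disconnect the inflow and outflow lines from the bath. If the hum goes, it is arriving through the fluid, and reconnecting each line will show which one. If it stays, go to steps 4 and 5.

2. Unplug the heater controller at the wall, since switching it off leaves its earth connected. If that helps, ground the heater's body or shield to your common signal ground with a single wire. Lift out any bath thermistor too, and check for leaks around the heater.

3. Unplug the pump. If it is responsible, move it back, keep its power lead away from the headstage cable, and put drip chambers in the lines to break the fluid column. Shielding the tubing with grounded foil also helps.

4. Unplug the LED driver and disconnect its BNC and USB leads. These drivers more often add high frequency spikes, but their cables can create a ground loop through the microscope. If so, move the driver away and power it from the same strip as the amplifier.

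5. Check the bath ground's lead and connector, which rechloriding won't fix. Wipe away salt creep or spills that could link the bath to the stage, and dry the pipette holder.

If you need to record before it's solved, use gravity feed with the pump and heater unplugged, provided room temperature suits the experiment. Keep the bath shallow, and never remove a mains safety earth. Judge the final result after sealing, because an open pipette's low resistance turns just 75 µV of pickup into 15 pA at 5 MΩ, and much of that may disappear with a gigaseal.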